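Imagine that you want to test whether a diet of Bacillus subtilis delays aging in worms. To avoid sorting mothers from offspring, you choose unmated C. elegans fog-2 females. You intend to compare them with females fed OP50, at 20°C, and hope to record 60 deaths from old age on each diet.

These animals have no sperm, and that should catch your eye. On OP50 at 20°C, over half of such females rupture at the vulva. Brief mating is no rescue, since about half then die of internal hatching. With only 40–45% dying of old age, your 60 deaths require about 60 / 0.40, or 150 animals. Labs differ in their results, and the new diet needs its own check. So pencil in 150, follow about 30 per diet until death, and set each final cohort from its own losses, with room to spare.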